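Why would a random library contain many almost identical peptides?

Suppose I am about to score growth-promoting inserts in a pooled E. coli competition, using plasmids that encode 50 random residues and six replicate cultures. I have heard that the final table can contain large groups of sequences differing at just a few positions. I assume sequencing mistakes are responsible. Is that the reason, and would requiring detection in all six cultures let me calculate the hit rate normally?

Such groups do occur, and their members can pass read filters and turn up in every replicate. Requiring detection in all six cultures therefore will not solve the problem. Most families have a single member, but the largest can contain about a fifth of the retained sequences. When relatives have similar fitness, counting them separately repeats evidence, shrinks intervals and lets one family distort the rate.

Coincidence is ruled out. Unrelated peptides with L random positions and residue frequencies p differ at about L(1 − Σp²) positions, or roughly 47 out of 50. The actual source is unsettled. Recurrent sequencing or PCR errors from an abundant clone could be responsible, as could mutation during growth or nonrandom library construction. The same treatment applies in each case.

1. Calculate the Hamming distance, the number of mismatched residues, for every pair of retained peptides. Include changes in the constant flanks.
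2. Cluster by single linkage, so that a sequence joins a family if it lies within the cutoff of any member. Try cutoffs from 6 to 29 and choose one where membership stays stable.
3. List the family sizes and count the hits in the largest families. This shows how much of the raw hit list comes from a few groups.
4. Give each fitness estimate the weight w = 1/SE², and choose the member with the highest weight to represent its family.
5. Divide the number of significantly rising representatives by the number of families. Use those same counts for the binomial interval.
6. If you also regress fitness on a peptide property, include family as a random effect and confirm the conclusion using representatives alone, allowing for some loss of power.
7. Report both the sequence total and the family total. Because filtering can discard most of the library, state your result as the hit rate among detectable families.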